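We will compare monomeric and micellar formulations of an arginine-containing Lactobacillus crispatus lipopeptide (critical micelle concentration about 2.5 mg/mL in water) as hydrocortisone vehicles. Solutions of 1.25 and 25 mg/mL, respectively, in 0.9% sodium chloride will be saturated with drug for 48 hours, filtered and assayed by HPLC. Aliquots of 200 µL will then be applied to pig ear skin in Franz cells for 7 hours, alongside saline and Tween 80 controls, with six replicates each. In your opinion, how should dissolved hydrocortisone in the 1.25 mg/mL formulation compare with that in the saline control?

Let's put the two tubes side by side. Both contain saline and excess hydrocortisone, and both are equilibrated and filtered alike. Any salting out of the drug should cancel. Filter losses should also be small in both once we discard the first portion of filtrate. Free surfactant molecules usually do little for solubility, so what matters is whether the lipopeptide forms enough micelles to carry extra drug.

Here one thing doesn't cancel. The critical micelle concentration was measured in water, but we are working in about 0.15 M salt. Screening the arginine charges could lower it, and a fall of more than twofold would put our 1.25 mg/mL solution above the threshold. That is quite plausible for a charged surfactant, although it depends on the peptide's net charge.

So how much drug could those micelles hold? Hydrocortisone dissolves to roughly 0.3 mg/mL on its own. Suppose the threshold falls fivefold, to 0.5 mg/mL, leaving 0.75 mg/mL of lipopeptide in micelles. At a rough loading of 0.01 to 0.05 mg of drug per mg of surfactant, we gain about 0.01 to 0.04 mg/mL, or around 3 to 13%. Even with all the lipopeptide in micelles, we would gain only about 20% at the generous end. To double the solubility, we would need about 0.4 mg of drug per mg of micellar material, which is implausibly high for ordinary micelles.

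We should therefore expect dissolved hydrocortisone at 1.25 mg/mL to be about the same as in saline, roughly 0.3 mg/mL, or only slightly higher. Any substantial gain should appear at 25 mg/mL. Similar solubility would not prove that the dilute formulation is purely monomeric, so we would measure the critical micelle concentration in saline before attributing a skin effect specifically to monomers.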